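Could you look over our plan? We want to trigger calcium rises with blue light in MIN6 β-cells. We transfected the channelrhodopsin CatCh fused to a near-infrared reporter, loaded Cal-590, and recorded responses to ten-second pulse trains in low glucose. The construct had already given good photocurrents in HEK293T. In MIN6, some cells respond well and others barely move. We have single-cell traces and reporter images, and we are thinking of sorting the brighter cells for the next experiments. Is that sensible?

Most people would start by enriching for brighter cells, and here that is the right move.

It can backfire when the actuator is a light-activated STIM1 fragment, which has to open the cell's own Orai channels. In a β-cell line, more of that actuator can give smaller calcium responses, even though it works almost uniformly in HEK293T. The balance between actuator and channel appears to matter, since supplying matching Orai makes responses largely independent of expression.

Your construct is CatCh, which is itself a channel. Each functional copy at the surface adds conductance, and the resulting depolarization opens voltage-gated calcium channels. There is no balance with Orai to correct, so proceed as usual.

1. Subtract background from each trace and take F0 from the frames before the blue light.
2. Calculate (F − F0)/F0 at the end of the pulse train for every reporter-positive cell, including those that barely respond.
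3. Use the reporter images to find the brightness above which responses become reliable, and note what fraction of positive cells exceeds it.
4. Sort approximately that upper fraction, gating on live single cells. Let them reattach and recover, then check that they look healthy and that the fusion reaches the plasma membrane.
5. Keep glucose and dye loading constant, and try several light intensities. Choose the lowest that gives a repeatable response.
6. Give untransfected, dye-loaded cells the same light to check for optical artifacts.
7. Finish each recording with 30 mM KCl to confirm that the cells can raise calcium when depolarized.

Expect responses to improve with expression and then level off. If a bright cell responds to KCl but not to light, check membrane delivery and illumination. Once the sorted population responds reliably, keep the same gate and light settings for the main experiments.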